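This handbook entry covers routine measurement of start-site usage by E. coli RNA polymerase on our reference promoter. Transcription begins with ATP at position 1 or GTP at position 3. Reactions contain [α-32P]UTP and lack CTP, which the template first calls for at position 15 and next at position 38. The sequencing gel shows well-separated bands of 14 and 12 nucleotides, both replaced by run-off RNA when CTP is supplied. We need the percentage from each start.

Assign the 14-mer to position 1 and the 12-mer to position 3, and quantify them directly.

1. Record the predicted lengths, each equal to stop position minus start position. Polymerase can leak through a missing-nucleotide stop, and when two stops are spaced like the starts, downstream RNA can match the upstream length. The longer band is then only an upper limit until its 5′ end is identified with the downstream γ-labeled nucleotide. Here the next stop is at 38, so leakage would give 37 and 35 nucleotides, far from either band. No end labeling is needed.

2. Keep the image of the complete reaction with your record. Both bands disappear when CTP is present, which supports reading them as stalled chains rather than abortive products.

3. Subtract background and divide each signal by that RNA's number of labeled phosphates. This converts radioactivity into relative numbers of molecules.

4. Divide each normalized value by their sum and multiply by 100. These percentages describe start usage under the usual assumption that turnover is similar at both sites.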